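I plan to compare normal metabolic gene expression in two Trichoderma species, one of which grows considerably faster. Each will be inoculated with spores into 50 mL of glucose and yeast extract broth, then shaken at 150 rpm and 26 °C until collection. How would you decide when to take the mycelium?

You have unequal consumers living on unreplenished supplies, and cells can lack something essential while surrounded by sugar. Fibroblasts given labelled galactose with little glucose reportedly label their lipids poorly, probably because galactose cannot meet their needs.

Your fungi might likewise have glucose but no amino acids, making the faster one's hunger look like a species trait. Oomycete mats keep gaining mass in that state. I only suspect it in Trichoderma, and their timing won't transfer to shaken flasks.

Let the spent broth decide. Run a time course for each species, measuring free amino acids, ammonium and glucose against uninoculated medium. Track whichever runs out first, and begin by harvesting while half or more remains. Assay every experimental flask, and sequence cultures with similar residual concentrations.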